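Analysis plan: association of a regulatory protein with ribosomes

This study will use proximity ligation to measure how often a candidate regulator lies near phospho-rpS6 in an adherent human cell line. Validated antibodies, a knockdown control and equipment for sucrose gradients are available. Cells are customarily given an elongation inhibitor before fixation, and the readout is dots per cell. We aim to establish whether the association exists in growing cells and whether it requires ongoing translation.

The main decision is the pretreatment, which will be judged by dose, duration and eIF2α status. A stronger or irreversible block may keep ribosomes on mRNA while losing the regulator, so emetine will not be used without its own validation.

1. The candidate stabilizing arm will receive cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation.
2. A vehicle-only arm will be the reference, because fixation alone can capture the association.
3. Two separate disruption arms will receive puromycin or cycloheximide at 200 µg/ml for one hour. Markedly fewer dots in these arms will support dependence on translation.
4. Parallel cultures will be blotted for phosphorylated and total eIF2α, with a raised ratio taken as a marker of initiation arrest. The regulator and phosphorylated and total rpS6 will also be measured, because epitope abundance influences counts.
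5. Retained signal will be calculated from dots per cell as (treated − background)/(vehicle − background), with the knockdown supplying background.
6. The stabilizing treatment will be accepted only if retained signal is near one and eIF2α phosphorylation remains at baseline. If either condition fails, we will shorten the exposure, lower the dose or omit the drug.
7. Sucrose gradients will test whether the regulator sediments with polysomes after mild cycloheximide and leaves those fractions after puromycin.

These starting conditions rest on one protein, so we specify a direction of change without a fold change. The two cycloheximide arms differ in both dose and time and cannot separate their effects. We will not interpret eIF2α phosphorylation as the cause of any loss. A very brief emetine pulse might prove acceptable, and these expectations may not hold for core ribosomal proteins, nascent chains or factors recruited to stalled ribosomes.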